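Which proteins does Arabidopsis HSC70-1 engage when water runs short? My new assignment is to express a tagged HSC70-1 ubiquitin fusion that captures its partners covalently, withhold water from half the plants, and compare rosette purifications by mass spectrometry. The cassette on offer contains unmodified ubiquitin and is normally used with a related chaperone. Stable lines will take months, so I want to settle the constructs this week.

The ubiquitin deserves attention before I transform anything. In U2OS cells, human HSC70 gives next to no significant partners with wild-type ubiquitin, but hundreds at least when lysine 48 is replaced by arginine. My own hunch is that chains grow from that lysine and deliver the bait and its catch to the proteasome. I cannot assume the plant protein will suffer likewise, but I cannot trust the cassette's record either: human HSP70, a very close relative of HSC70, works with both forms.

So I need a small comparison in Arabidopsis itself. I will fuse HSC70-1 to K48R and to wild-type ubiquitin, and give each a matching nonconjugating control lacking the two terminal glycines (ΔGG). After expressing all four in parallel, I will blot for bait abundance and conjugate ladders, then check small purifications for known partners.

The original cassette stays only if it enriches those partners over its control roughly as well as K48R does. I am cloning the K48R pair first, and the drought experiment will wait for that comparison.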